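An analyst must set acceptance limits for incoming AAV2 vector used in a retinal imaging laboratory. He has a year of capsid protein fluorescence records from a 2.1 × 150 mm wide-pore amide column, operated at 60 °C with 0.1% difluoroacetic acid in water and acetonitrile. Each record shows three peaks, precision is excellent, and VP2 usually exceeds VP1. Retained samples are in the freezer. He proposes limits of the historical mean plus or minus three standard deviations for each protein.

**1. The records were all collected at 60 °C. Why does that matter for the limits?**

Partitioning into the water-rich layer on an amide column is thought to release heat, so a hot column retains the proteins less strongly. AAV2's VP1 and VP2 overlap, and some VP1 is counted as VP2. Their ratio may read about half of what a cool separation gives, enough to make VP2 look the more abundant. Neither three visible peaks nor excellent precision rules this out. His limits could be centered on an integration error.

**2. What measurements should replace the historical values?**

He should rerun the retained samples near 25 °C. A starting program loads at 85% acetonitrile and then descends from 64.5% to 58.5% in 21 minutes at 0.1 mL/min, with time allowed for later peaks.

Because this setting has little evidence behind it across columns and preparations, he should first inject one sample at 25, 45 and 60 °C. He chooses by VP1/VP2 resolution while checking recovery and carryover. If heating trades VP1 for VP2 without much changing their total, overlap is indicated.

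VP3 elutes first, followed by VP1 and VP2. A minor peak just before VP1 is probably modified VP3 and gets its own integration. Copies equal 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), for areas A and tryptophan counts W. Applying this response correction to the old areas would not rescue them.

**3. When can he set the limits?**

He can set them from the resolved runs after comparing with deconvoluted intact mass spectrometry, in which each protein's extracted ion areas are summed across proteoforms and the totals scaled to 60. Neither detector gives absolute composition, so the specification must name the column and temperature. If the pair stays unresolved and he has no independent check, he should set one limit for VP1 plus VP2.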